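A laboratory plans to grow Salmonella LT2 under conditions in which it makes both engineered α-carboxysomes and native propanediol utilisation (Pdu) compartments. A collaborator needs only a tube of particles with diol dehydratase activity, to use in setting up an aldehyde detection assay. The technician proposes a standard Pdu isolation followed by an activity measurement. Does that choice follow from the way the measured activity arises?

The activity in a particle preparation reflects both what the cells package and what the purification recovers in working order. In LT2 making both compartments, the Pdu procedure recovers diol dehydratase activity without detectable Rubisco activity, and the carboxysome procedure does the converse.

It follows that a blank for the other compartment's enzyme cannot distinguish failed packaging from failed recovery. Anyone asking what these cells encapsulate therefore needs both procedures, with both assays on each.

This request, however, involves no inference from a blank. The collaborator needs only diol dehydratase activity, which is exactly what the Pdu procedure recovers. A carboxysome preparation would contribute nothing to that purpose.

The technician should therefore proceed as proposed. Mix Tris, KCl, magnesium and propanediol buffer 2:3 with B-PER II, add lysozyme and DNase I, and lyse the cells at room temperature for 50 minutes. Remove debris at 12,000 × g, then sediment the particles for 20 minutes at 20,000 × g. Wash, resuspend and clarify them, measure diol dehydratase activity, and send the tube.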